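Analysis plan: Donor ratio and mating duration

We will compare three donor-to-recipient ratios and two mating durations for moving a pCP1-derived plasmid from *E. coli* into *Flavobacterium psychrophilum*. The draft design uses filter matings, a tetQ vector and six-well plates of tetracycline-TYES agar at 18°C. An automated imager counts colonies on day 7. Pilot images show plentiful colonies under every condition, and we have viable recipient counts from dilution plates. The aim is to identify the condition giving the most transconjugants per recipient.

The pilot counts will not be used to rank conditions. On tetracycline-TYES, hundreds of recipient colonies can emerge by days 6–7 even when the donor has no plasmid to give. The imager counts these along with any transconjugants, so the apparent winner could simply have the most background. Donor counterselection cannot remove them.

1. **Selection will be fixed first.** We will substitute aac(6′)-aph(2″) for the tetQ coding sequence, preserving its expression signals, and use TYES containing 10 µg/mL gentamicin.
2. **Every condition will have its own control.** The same donor strain without plasmid will be mated at equal cell numbers, plated on the same batch and incubated equally long.
3. **Images will be taken daily.** Transconjugants are expected within 3–5 days. We will count and pick while the paired control remains clear. Pairs with similar counts will be classed as uninformative about transfer.
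4. **Randomly chosen colonies will be verified.** Each will be restreaked next to the parent and tested by plasmid extraction. PCR from the selection wells will not qualify, because donor DNA can persist there.
5. **Only verified frequencies will be compared.** For each independent mating, frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

If pilot colonies are screened and none of n random picks carries the plasmid, we will report a 95% upper limit of about 3/n for the true fraction. Should the marker exchange prove impractical, tetracycline will be titrated against control matings at working density for the entire incubation. It will be accepted only with blank controls and confirmed colonies.

Support for gentamicin is narrow and the cause of the background is unknown, so our controls must establish that selection is clean in these wells. We will not interpret cleaner selection as better transfer of the new vector.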